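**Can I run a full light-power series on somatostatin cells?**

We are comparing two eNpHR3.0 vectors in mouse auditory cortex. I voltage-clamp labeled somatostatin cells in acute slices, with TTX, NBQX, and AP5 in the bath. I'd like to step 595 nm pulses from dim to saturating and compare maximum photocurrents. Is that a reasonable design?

**Top answer**

Yes. Strong interneuron silencing is a concern in awake cortex, where unchecked recurrent excitation may leave the network lastingly bursty and unresponsive. Even there, the risk is unquantified and labs' results vary, so you would check light-off activity before and afterward.

Your slices have spiking and fast excitatory transmission blocked, so that mechanism cannot operate. Run the whole series to saturation. Use brief pulses, allow recovery between them, and monitor access resistance as usual. Then plot photocurrent against irradiance and compare the plateaus between vectors.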